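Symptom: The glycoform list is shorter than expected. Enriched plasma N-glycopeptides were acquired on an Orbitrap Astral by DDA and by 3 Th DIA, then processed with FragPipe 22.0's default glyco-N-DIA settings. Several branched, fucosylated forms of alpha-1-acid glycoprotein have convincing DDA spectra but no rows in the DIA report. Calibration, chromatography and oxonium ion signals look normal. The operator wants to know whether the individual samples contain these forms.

Likely cause: The forms never entered the library. Only glycans holding a UniMod identifier survive the default export, and losses can approach half of all identifications. Extra injections and longer glycan lists leave this rule in force.

Check: For each composition, count distinct peptide-glycan pairs before and after export. Retention is the second count divided by the first. Zero retention together with absence from the builder's UniMod table points to this cause. Other versions may behave differently.

Remedy: Run Byonic on the DIA spectra themselves, taking precursor masses and charges from MS1. Permit two precursors per scan, with errors of 10 ppm for precursors and 20 ppm for fragments, and apply a 1% false discovery rate to each run. Examine Y ions and monoisotopic assignments, because two fucoses lie only 1.02 Da from one sialic acid. Report coverage from this search, and label library quantities as partial.

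Poor substitutes: Submitting DIA to MSFragger as DDA returns next to nothing. Preprocessing with DIA-Umpire tends to give about fourfold fewer matches than Byonic.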